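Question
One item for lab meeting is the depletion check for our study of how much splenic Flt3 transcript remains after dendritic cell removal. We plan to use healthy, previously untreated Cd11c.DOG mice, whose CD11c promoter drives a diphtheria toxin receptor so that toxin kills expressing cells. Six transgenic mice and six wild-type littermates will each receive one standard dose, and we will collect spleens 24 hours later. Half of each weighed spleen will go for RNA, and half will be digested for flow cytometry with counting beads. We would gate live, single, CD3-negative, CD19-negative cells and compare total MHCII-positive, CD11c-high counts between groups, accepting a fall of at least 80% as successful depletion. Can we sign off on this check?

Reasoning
I want to know whether this check could show an 80% fall without the cells having gone, or miss a real one. The toxin might have effects of its own, but the wild-type littermates receive it too. Killing dendritic cells can bring neutrophils into the spleen and change its cellularity, which would distort percentages. Here, though, beads and weighed tissue give absolute counts, so that objection drops out.

Digestion releases dendritic cells but also damages some, and dying cells bind antibodies nonspecifically. Both groups get the same digestion, and the live, single-cell gate deals with most of the debris. Some activated lymphocytes express CD11c, but T and B cells are excluded, and natural killer cells should mostly fall outside a gate requiring MHCII and high CD11c.

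What bothers me more is that CD11c both drives the receptor and defines the gate. Could survivors simply lose the marker and appear dead? The toxin stops protein synthesis, but a cell intoxicated enough to lose its surface CD11c that way is dying anyway. Could replacement cells fill the gate instead? Monocyte-derived cells might do so in inflamed animals or after repeated dosing, but these are healthy, untreated mice sampled 24 hours after one dose. From what I know of this line, depletion should then be near its deepest, with little repopulation. Any such contamination would also make the check harder to pass.

Then there is the RNA half. Plasmacytoid dendritic cells and progenitors can express Flt3 with less CD11c, so some may survive outside my gate. That would matter if we claimed to remove every cell expressing Flt3. We are asking how much transcript remains, however, and their contribution is part of that answer. The check only needs to establish that conventional dendritic cells were largely removed from the same spleen, which it measures directly. With six mice per group, a fall of that size should stand well clear of ordinary variation.

I am confident that the check does its job, and I would sign off on it as written.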